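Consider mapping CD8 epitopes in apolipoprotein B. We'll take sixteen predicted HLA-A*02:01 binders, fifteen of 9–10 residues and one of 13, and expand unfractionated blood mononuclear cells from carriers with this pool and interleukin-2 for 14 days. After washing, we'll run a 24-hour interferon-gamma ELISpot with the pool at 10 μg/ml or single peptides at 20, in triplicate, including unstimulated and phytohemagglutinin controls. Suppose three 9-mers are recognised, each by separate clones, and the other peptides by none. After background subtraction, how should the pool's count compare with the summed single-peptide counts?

I start from what a spot represents, which is one cell secreting enough interferon-gamma to register. With three separate sets of clones, each responding cell appears in just one single-peptide condition, and all three sets can appear in the pool. That makes the counts additive unless something changes the chance of a cell firing.

Could the pool stimulate less well? Each peptide is at half its single-well concentration and competes with fifteen others for HLA-A*02:01. But 10 μg/ml of a 9-mer is roughly 10 μM, usually orders of magnitude above what expanded T cells need, and a cell can respond to very few peptide–HLA complexes. Competition would have to push presentation below that threshold for many cells. I might lose some marginal, low-avidity responders, but I wouldn't expect a large deficit, particularly as these cells were expanded on the same competing mixture.

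I also wonder whether some spots could come from CD4+ cells, since the culture is unfractionated and ELISpot doesn't identify the secretor. The 13-mer is the most plausible class II ligand, but here it is not recognised. The three active peptides are 9-mers selected for class I binding, and they lack the flanking residues that usually support class II presentation. A substantial CD4 contribution is therefore unlikely, and any such cells would count on both sides of the comparison anyway.

I therefore expect the pool's count to be approximately equal to the sum of the three positive single-peptide counts, perhaps slightly lower, at equal cell input and within the countable range. Background should be subtracted from each condition before summing, and the other thirteen peptides should contribute only noise around zero.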